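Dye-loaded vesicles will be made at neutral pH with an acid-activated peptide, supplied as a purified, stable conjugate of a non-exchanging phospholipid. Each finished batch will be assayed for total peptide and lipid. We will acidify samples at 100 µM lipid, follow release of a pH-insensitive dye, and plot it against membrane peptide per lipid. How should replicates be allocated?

Acid might be expected to distort the signal, but this dye is insensitive to pH. Plotting an effect against a membrane-bound amount also raises the question of how that amount is known. Inferring it from the effect may mix binding with later events. For soluble peptides, leakage can give partition coefficients severalfold above tryptophan values, so free peptide needs measuring spectrally.

That problem requires an unknown division between water and membrane. Here every peptide is anchored to a lipid that stays put, so the total ratio is already the membrane ratio, and replication can follow ordinary practice.

1. Prepare three independent batches at each loading.
2. Read each in triplicate, with unacidified and detergent controls.
3. Plot each batch's mean release against its assayed peptide-to-lipid ratio.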